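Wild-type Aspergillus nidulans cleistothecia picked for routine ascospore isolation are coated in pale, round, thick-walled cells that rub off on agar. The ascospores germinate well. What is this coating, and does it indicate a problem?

Those are Hülle cells, and they are entirely normal. They form a nest around the developing cleistothecium and are thought to nourish and protect it. They are only loosely attached, which is why they rub off to reveal the shiny, dark wall. With good ascospore germination, you have nothing to fix.

They are worth removing because they are parental tissue and, like the conidia stuck among them, can grow into colonies. That matters most when you are scoring progeny from a cross. For a clean preparation:

1. Pick a large, dark cleistothecium with a sterile needle.
2. Roll it across 3 to 4% water agar, which is firm enough to stop it sinking, moving to fresh areas until it is glossy and leaves no trail.
3. Resterilize the needle, transfer the cleistothecium to 100 to 200 µL of sterile water and crush it against the tube wall to release the red ascospores.

The suspension keeps for weeks at 4 °C, so you can plate a test dilution first and return for more.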